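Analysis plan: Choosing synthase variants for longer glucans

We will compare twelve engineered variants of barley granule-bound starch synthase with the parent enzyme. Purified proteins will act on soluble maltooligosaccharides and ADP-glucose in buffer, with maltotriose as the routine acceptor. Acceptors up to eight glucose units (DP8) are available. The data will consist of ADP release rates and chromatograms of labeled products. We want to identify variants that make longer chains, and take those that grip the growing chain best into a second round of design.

**Basis for comparison.** Variants will be ranked only on time courses that pass DP7. The parent appears to release chains after each addition through DP6, accumulates DP7, and shows almost threefold higher activity at DP8, with a shallow product tail. At a single early time, a variant that is merely faster could reach that tail first and seem to grip better.

**Rates.** Mutations may alter the length dependence, so every protein will be assayed on DP3 through DP8. Coupled ADP assays will contain 10 mM acceptor and 1 mM ADP-glucose at pH 8.5 and 37°C.

**Profiles.** Reactions will contain 1 mg/mL enzyme, 5 mM acceptor and 7.5 mM ADP-glucose. After a sample taken before donor addition, maltotriose will be followed for up to 24 hours. DP8 sampling will begin within minutes, because the parent essentially finishes within an hour. Aliquots will be stopped at 95°C for two minutes, labeled with 2-aminobenzamide and separated by liquid chromatography. Late samples showing growth of peaks shorter than the acceptor will be excluded.

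**Product length.** We will compare the share of chains beyond DP8 at equal glucose incorporation. Each profile will also be compared, at matching incorporation, with the distributive model dc(n)/dt = k(n−1)c(n−1) − k(n)c(n). Here c(n) is the concentration at length n and k(n) is that protein's own relative rate. Rates for unmeasured lengths will be varied.

**Retention.** Even the parent's tail has not been shown to result from retention, so a poor model fit will not qualify a variant. For DP8 reactions at several low conversions, we will subtract starting impurities and calculate the fraction of products carrying two or more added glucoses. Release predicts about rx/2, where x is fractional conversion and r is the ratio of product to acceptor reactivity. We will therefore extrapolate to x = 0.

**Decision.** Variants with long products and intercepts near zero will be recorded as useful producers that are distributive at DP8. Those with clearly positive intercepts will be ranked against the parent, and the highest will enter the second round.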